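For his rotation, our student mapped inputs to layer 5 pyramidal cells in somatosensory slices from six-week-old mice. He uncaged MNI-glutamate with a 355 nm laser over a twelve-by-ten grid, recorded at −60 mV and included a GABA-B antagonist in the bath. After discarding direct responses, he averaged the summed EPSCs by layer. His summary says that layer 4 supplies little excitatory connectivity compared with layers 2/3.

Taking these routine maps at face value probably undercounts excitation. Flashes trigger parvalbumin (PV) interneurons first, apparently suppressing presynaptic spikes, and layer 4 may lose the most. His antagonist spares that fast inhibition, while GABA-A blockade would produce epileptiform discharges. He should repeat the experiment in PV-Cre mice expressing halorhodopsin, mapping each cell with and without 593 nm light from 7 ms before until 60 ms after each flash. The silenced maps give the better estimate. Because evidence is limited, he should measure the silenced-to-control ratio separately for every layer.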